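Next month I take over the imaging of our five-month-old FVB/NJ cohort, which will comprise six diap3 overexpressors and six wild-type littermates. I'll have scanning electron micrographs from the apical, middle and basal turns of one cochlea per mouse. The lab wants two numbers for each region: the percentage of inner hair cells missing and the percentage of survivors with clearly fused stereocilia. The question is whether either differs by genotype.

The strain and age make me pause briefly. In one FVB/NJ colony, wild-type inner hair cells have enlarged, knobbed cuticular plates by four months, and an area score at that age confuses them with the swollen plates of diap3 mice. That would matter if I were using plate size as evidence of damage.

Neither of my numbers depends on plate size, though. A cell with a broad plate is still present, and clear fusion of stereocilia is visible from the surface. The littermates already give me the background rate of both outcomes at five months. Cutting sections to see inside the plates would add work without improving either count.

I'll process both genotypes together, image equivalent stretches of each turn at a consistent angle, and have someone code the files. For loss, I'll divide empty positions by all inner hair cell positions. For fusion, I'll divide clearly fused bundles by surviving cells examined. Then I'll compare genotypes with the mouse as the unit. Ordinary scanning microscopy is the right tool, and I'm going ahead with it.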